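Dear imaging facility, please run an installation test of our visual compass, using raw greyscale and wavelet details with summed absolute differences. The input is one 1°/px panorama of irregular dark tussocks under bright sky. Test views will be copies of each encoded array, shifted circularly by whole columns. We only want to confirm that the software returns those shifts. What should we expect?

Interpolation error won't arise, since the shifts are whole columns.

Your two methods do treat a dominant background differently, and that can decide a contest scored by adding up differences. Under bright sky, raw pixels probably favour nearby silhouettes, so ranking encodings for displacement tolerance calls for a baseline with the sky zeroed.

For that weighting to mislead, however, objects must move relative to one another between views. Yours are exact copies. The skyline may well dominate the score at wrong rotations, but at the right one every term vanishes, and an irregular scene offers no second perfect match. Expect both encodings to return every shift with a minimum of zero. We'll use the panorama as supplied.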